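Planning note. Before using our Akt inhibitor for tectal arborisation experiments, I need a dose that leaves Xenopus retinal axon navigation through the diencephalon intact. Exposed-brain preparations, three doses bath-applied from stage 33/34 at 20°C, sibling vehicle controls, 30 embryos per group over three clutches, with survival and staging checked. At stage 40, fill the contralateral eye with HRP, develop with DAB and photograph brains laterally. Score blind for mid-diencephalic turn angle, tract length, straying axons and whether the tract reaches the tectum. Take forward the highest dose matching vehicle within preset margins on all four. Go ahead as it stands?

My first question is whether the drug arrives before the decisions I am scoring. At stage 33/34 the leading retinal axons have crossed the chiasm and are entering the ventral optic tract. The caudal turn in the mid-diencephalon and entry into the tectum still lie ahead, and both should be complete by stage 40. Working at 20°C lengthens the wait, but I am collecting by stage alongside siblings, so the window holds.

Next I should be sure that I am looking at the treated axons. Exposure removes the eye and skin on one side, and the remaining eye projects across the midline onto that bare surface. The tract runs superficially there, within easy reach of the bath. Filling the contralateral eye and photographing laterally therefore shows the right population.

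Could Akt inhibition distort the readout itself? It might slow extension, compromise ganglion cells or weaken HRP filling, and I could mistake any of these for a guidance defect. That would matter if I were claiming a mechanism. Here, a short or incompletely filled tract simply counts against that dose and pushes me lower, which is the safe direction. For the arbor work, however, I need the bulk of the projection delivered to the tectum. Does anything I score measure that? Arrival is a yes or no that a minority of axons can satisfy, and the same minority can provide a normal length and angle. Axons that simply halt at the turn stay inside the pathway, so they do not count as straying. A dose could therefore stall much of the tract and still pass all four tests, however tight my margins.

The visible trace would be narrowing after the turn, which my lateral photographs already record. I will express it as the tract's greatest width beyond the turn divided by its width at the turn, scored blind in all well-filled brains with edge rules fixed beforehand. It is only a proxy for axon number, and comparing siblings at stage 40 matters because younger tracts taper while axons are still arriving.

I will go ahead only with that ratio added, and reject any dose that lowers it beyond a preset margin from vehicle, even if every tract reaches the tectum.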